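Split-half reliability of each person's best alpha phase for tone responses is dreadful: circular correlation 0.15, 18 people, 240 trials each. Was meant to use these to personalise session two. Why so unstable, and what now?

Most likely the phase effect is too small to locate with 120 trials per half. If its amplitude is a tenth of the trial-to-trial standard deviation, getting the standard error down to about 30° takes roughly 700 trials. I wouldn't personalise on these estimates yet.

These are the causes I'd check, in order:

1. The modulation is weak or absent. Regress response amplitude on the sine and cosine of phase, which is steadier than picking the best bin, and compare depth with shuffled data. Then fit on 80% of trials and test whether the predicted best phase beats its opposite in the rest, pooling over folds and people. This is the most useful single check.

2. The measurements are noisy. Use each person's alpha peak, a fixed spatial filter, trials with clear alpha and mean response amplitude in a fixed window. Estimate phase from prestimulus data only, and subtract phase-matched silent epochs so that continuing alpha can't pass as a reliable response.

3. The correlation is misleading. It is imprecise with 18 people, and can be low simply because everyone shares a similar best phase. Plot each person's angular difference between halves, which takes minutes. Differences bunched near zero mean the estimates agree after all.

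4. The preference drifts with drowsiness or alpha frequency. If odd and even trials agree but early and late ones don't, a value carried over to another day is unlikely to hold, so calibrate within the session.

Personalise only if individual phases beat the group phase on held-out trials. If people cluster, use the group phase and its opposite, which is also simpler to run.

If neither predicts anything, use session two to settle whether the effect exists. Deliver 800 to 1,000 tones at random phases, about 30 minutes at 2 s average spacing, plus some silent trials. Keep the montage and sound level unchanged so the sessions can be pooled. Writing down each person's predicted best phase beforehand still gives you a test of personalisation without staking the session on it.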